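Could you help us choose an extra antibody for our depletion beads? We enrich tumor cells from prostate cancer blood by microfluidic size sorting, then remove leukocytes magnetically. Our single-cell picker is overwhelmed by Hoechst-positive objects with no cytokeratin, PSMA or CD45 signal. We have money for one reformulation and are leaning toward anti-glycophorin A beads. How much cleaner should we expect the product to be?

Count what the beads could remove before ordering them. Your largest contaminant may be bare nuclei, which sort with cells but lack the surface antigens that beads bind. Glycophorin A would target erythroblasts, probably a much smaller group.

1. Titrate fluorescent concanavalin A (ConA), which binds nuclear envelope glycans, on isolated nuclei and intact cells. Cell surfaces bind it too. Try staining before fixation, and confirm that the separation survives permeabilization.
2. Stain the product with ConA, Hoechst, tumor markers, CD45/CD16, glycophorin A and CD41.
3. Among tumor-marker-negative DNA events, score ConA alone as bare nuclei, CD45/CD16 alone as leukocytes, glycophorin A alone as erythroblasts, and continuous CD41 alone with matching morphology as megakaryocytes. Leave the rest unclassified.
4. Confirm in brightfield that the nuclei lack cytoplasm, and run healthy blood alongside.

These classes can cover over 90% of background. Erythroblasts divided by total background gives the most you should expect the new beads to remove. Evidence on typical proportions is thin, and some patients have abundant erythroblasts, so measure several patients before deciding.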